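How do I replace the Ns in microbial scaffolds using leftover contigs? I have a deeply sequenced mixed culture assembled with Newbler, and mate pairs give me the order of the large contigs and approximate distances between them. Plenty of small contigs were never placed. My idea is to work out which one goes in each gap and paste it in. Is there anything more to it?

Pasting would give you duplicated sequence at many joins, along with pieces of DNA from the wrong locus. The duplicates arise because Newbler contigs can overlap by hundreds of bases. Check yours, as some assemblers leave less than a k-mer. The misplaced pieces arise because a collapsed repeat often ends in the flank of just one of its copies. Allowing only flawless end overlaps is no cure, since that rejects the repeat at its other true locations.

**Find the path.** Use BLASTN to compare the last 1,000 bases facing each gap with both strands of all contigs. Begin at better than 95% identity and an E-value below 1e-10, applied only to what aligns, and treat those settings as adjustable. Take correctly oriented hits that continue into the gap, even if the repeat's tip fails to align. A contig's depth over single-copy depth estimates its copy number. No cutoff for tip length has been established, so examine the alignments. A tip matching some other gap's flank is good supporting evidence. Search again from each addition, with repeats reusable, until the sides meet.

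**Trim before merging.** Align the contigs along the path. Wherever a repeat tip conflicts with the unique flank, discard the tip and keep the flank. Now form the consensus, using shared sequence once.

**Test the alternatives.** If both an insertion and a direct join fit, try the insertion first, because duplicated target sites can create a false join that mapping misses. Compare the length added with the mate-pair distance. Falling one repeat short suggests a tandem, whose existence somewhere is shown by correctly spaced pairs spanning two copies joined with 50 Ns. Running long suggests a strain-specific insertion, so seek clipped reads supporting the empty site. Record similar partial-depth contigs as separate variants, which need extra data for strain assignment.

**Verify the result.** Remap pairs, recheck joins with depth under about five, and polish repeat interiors from uniquely anchored long-insert pairs. This cannot recover unsequenced DNA, and you should expect PCR for ribosomal operons and long arrays of short repeats.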